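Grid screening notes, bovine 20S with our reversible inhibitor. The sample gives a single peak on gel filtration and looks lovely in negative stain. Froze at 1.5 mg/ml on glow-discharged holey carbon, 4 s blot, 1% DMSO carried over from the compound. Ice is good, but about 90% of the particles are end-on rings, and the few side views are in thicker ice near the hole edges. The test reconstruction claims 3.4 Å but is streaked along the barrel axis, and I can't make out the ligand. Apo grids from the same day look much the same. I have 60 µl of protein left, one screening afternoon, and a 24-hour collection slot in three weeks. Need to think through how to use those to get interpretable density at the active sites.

This is preferred orientation, probably from the air-water interface, and the 3.4 Å hides poor resolution along the barrel axis. Apo looks the same, so the inhibitor isn't to blame. I'll try for side views, with tilting as insurance.

Detergent is my first choice, but it lowers particle density. I'll concentrate 40 µl to about 12 µl, aiming for 4 to 5 mg/ml, and freeze four grids, two with 4 to 8 mM CHAPSO and two with 0.02% fluorinated octyl maltoside, added just before plunging. Another 5 µl, diluted to about 0.15 mg/ml, goes on thin carbon or graphene oxide. I'll use 6 µl for two holey gold grids with a 2 to 3 s blot, since thicker ice already helps, and reserve the rest. The inhibitor needs to stay well above both Kd and active-site concentration, including after dilution.

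On the screening afternoon, I'll count views, then take short datasets from the best two grids. Roughly a third side views should be plenty. I'll save those exact grids for collection.

Meanwhile, I'll repick the existing data with a side-view-trained picker, drop excess top views and check directional FSC. I'll refine in C2, watching for pseudo-sevenfold misalignment, which would blur the ligand.

If nothing improves, I'll spend the 24 hours at 30 to 40° tilt on gold, using patch CTF estimation.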